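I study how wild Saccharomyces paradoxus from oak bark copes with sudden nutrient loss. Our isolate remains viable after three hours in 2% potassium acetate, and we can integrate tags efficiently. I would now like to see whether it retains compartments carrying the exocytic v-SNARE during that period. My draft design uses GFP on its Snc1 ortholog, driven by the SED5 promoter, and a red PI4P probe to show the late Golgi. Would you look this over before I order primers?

Order primers for SNC2 as well, and make it your leading candidate. In S. cerevisiae, modestly expressed GFP-Snc1 fades into a haze in nearly every acetate-starved cell, although GFP-Snc2 still lights up a reorganized trans-Golgi network. Relying on Snc1 could make you report the loss of compartments that are still present. This behavior is established for only one background, so test it in your species.

1. Make separate strains with one GFP at the N-terminus of each paralog, using the native loci and the SED5 promoter.
2. Replace the lipid probe with Drs2 bearing three mCherry copies at its C-terminus. Starvation can deplete Golgi PI4P and release the probe, while Drs2 is embedded in the membrane.
3. Image both strains during growth, soon after transfer, and near three hours, taking full stacks roughly ten seconds apart.
4. Determine how many cells have green foci and how many have red foci, and only then assess colocalization.

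Continue with whichever paralog remains bright on Drs2-positive structures. A diffuse signal from the other does not establish that it has stopped working.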